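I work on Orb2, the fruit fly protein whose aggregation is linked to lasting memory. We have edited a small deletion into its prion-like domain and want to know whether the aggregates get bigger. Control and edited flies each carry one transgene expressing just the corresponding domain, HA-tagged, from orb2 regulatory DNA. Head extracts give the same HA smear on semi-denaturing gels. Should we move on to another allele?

Keep this allele until you have examined flies without the transgene. In yeast Sup35, a tagged prion-domain fragment can hide a size change even with one copy, native regulation and the same mutation. Whether Orb2 behaves that way needs testing. Cross the transgene out of both lines, match Orb2 levels, and repeat the gel with an Orb2 antibody. Judge the deletion by that result, which may still be negative. If later work requires HA, tag full-length Orb2 of each genotype and confirm, in adjacent lanes, that any untagged difference keeps its direction and rough size.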